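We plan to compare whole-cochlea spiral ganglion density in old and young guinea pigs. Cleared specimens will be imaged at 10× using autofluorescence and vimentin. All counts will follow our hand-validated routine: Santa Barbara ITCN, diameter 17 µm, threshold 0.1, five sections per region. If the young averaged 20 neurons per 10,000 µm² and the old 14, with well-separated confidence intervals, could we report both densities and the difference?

Absolute densities from a peak detector are only as good as its acceptance limit, since a lax one can pad the total with things that aren't cells. With ITCN, the trouble comes at threshold 0.0, where the official ImageJ website's version reportedly stays. Counts there are about 1.6 times manual ones, probably owing to weak peaks, and need scaling by roughly 0.63.

You are using the other version at 0.1, with the species, labelling and optics for which that setting closely matches counting by eye. So yes, you could conclude that density is about 30% lower in your old animals. Apply no correction, which would push sound values too low. Report both means as measured, with their intervals and the settings you listed.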